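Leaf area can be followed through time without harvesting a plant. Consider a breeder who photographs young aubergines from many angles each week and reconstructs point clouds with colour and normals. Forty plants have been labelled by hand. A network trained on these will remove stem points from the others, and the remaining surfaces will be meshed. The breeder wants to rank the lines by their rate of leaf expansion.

Tune the network's training jitter before measuring any areas, and include noise strong enough to make the organs unrecognisable. Stem points mistaken for leaf distort the meshes, and a network trained on forty plants may make many such errors. Noise matched to reconstruction error may barely help. Noise of roughly 4 to 11% of plant height can improve stem F1 by around 15 points, perhaps because the network must rely on colour and normals instead of remembered positions.

Bring each plant to unit height and calculate its normals first. On every training load, replace each coordinate x with x + σz, where z is an independent, unclipped standard normal draw. Alter nothing else. Train with several seeds at σ = 0, 0.02, 0.04, 0.08 and 0.12, extending the range until validation stem F1 levels off, and select within that plateau. Class averages can conceal much of the difference.

Support for this practice is limited, and recomputing normals after jittering could make it harmful, so confirm it on untouched plants. Then segment and mesh clean clouds, restore their true size and fit area against time.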